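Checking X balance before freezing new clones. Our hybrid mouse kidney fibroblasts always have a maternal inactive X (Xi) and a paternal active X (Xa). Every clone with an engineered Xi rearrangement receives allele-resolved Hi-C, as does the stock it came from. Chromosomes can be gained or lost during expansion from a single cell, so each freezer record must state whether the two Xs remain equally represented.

1. **Discard all cis (within-chromosome) pairs.** This matters most, because they inflate apparent Xi abundance and can imitate a chromosome gain.
2. **Clean the remaining trans pairs.** Remove duplicates, Xi–Xa pairs and pairs with either end below mapping quality 30, to limit miscounting.
3. **Assign ends separately.** A partner on another chromosome says nothing about parental origin.
4. **Build a baseline.** Divide summed maternal by summed paternal autosomal counts to capture mapping bias. Leave out outlying autosomes, which may be aneuploid.
5. **Divide the maternal/paternal X ratio by that baseline.** Record balance if it lies within the normalized autosomal spread around 1. Values near 2, 0.5 and 0 suggest Xi gain, Xa gain and Xi loss, respectively.
6. **Never substitute total counts normalized to the stock.** Rearranged clones can have greater cis inflation than their source, so some would survive the division.
7. **Verify important clones independently.** Use genomic DNA and chromosome spreads, because this check is only lightly validated, is untested for rare mosaic cells, and cannot tell 1:1 from 2:2.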